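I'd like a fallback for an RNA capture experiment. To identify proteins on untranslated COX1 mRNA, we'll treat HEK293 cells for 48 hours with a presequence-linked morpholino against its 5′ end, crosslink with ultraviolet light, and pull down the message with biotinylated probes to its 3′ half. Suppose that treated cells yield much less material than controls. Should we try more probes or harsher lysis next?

Both fixes assume that the molecule you have disabled is still there to collect. But taking a message out of service can alter its abundance, and better extraction cannot recover what is gone. You could spend weeks on the capture, or mistake a shortage of bait for the release of its proteins.

A blocking morpholino can deplete COX1 mRNA rapidly and severely in human cells, despite having no cleaving activity. Reduced translation may be why, though labs report inconsistent effects of ribosome inhibitors, so check your own cells.

Measure input RNA next, at 3, 6, 24 and 48 hours, against a nuclear reference and several untargeted mitochondrial transcripts. Confirm the block by labeling new proteins under emetine, since synthesis should drop within three hours. If the message dwindles, capture at the earliest blocked time and normalize proteins to recovered COX1 RNA. If it holds steady, work on probes and lysis.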